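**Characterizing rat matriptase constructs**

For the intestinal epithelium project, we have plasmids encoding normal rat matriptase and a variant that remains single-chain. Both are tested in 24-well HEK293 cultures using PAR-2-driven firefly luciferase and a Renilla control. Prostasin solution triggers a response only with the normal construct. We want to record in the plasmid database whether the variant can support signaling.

1. Leave the variant unclassified, because dissolved prostasin can miss functional uncleavable matriptase despite a working wildtype control.
2. Replace the protein with 100 ng per well of plasmid encoding active prostasin, anchor signal included, keeping HAI-1 constant. Coexpression lets zymogen-locked R614Q approach wildtype signaling.
3. Run R614Q to validate the stimulus, and S238A prostasin to confirm dependence on catalysis.
4. Score firefly/Renilla relative to matched wells lacking matriptase, which define background.
5. Compare both delivery formats for the rat variant, since the evidence covers only one mutant in overexpressing cells.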